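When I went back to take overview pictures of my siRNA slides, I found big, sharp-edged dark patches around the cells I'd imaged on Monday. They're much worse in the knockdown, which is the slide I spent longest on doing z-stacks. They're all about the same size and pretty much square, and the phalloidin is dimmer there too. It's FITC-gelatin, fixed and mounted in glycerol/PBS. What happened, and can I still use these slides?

That's photobleaching. The squares are your scan fields, which explains the dimmer phalloidin and the worse damage after longer z-stacks. FITC fades quickly without antifade.

The slides are still usable:

1. Image fresh fields well clear of the squares, and exclude bleached areas, which would falsely inflate degradation in the knockdown.
2. Keep Monday's images if the fields weren't previously scanned and the gelatin plane was captured early. Otherwise, retake both conditions with identical settings.
3. If the coverslips lift easily, remount them all in antifade, though this won't restore lost signal.

Next time, focus using phalloidin, take overviews and a single gelatin plane before any stacks, and keep the laser power low. If fading persists, switch to Oregon Green gelatin, which is more photostable.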